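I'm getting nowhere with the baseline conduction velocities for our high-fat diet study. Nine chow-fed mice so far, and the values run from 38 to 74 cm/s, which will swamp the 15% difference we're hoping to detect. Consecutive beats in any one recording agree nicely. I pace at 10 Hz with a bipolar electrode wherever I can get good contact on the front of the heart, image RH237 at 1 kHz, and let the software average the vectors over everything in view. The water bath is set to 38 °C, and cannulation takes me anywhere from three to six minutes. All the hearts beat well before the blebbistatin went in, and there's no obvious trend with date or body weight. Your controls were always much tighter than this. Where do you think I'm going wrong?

My best bet is the variable pacing site combined with averaging over the whole field. Mouse epicardium conducts at roughly 60 to 80 cm/s along fibres and 30 to 45 cm/s across them, which is almost exactly your range. Moving the electrode changes how much of each you sample, and distant breakthrough adds spuriously fast vectors.

You can test this on your nine recordings. Find the long and short axes of the activation ellipse and measure longitudinal and transverse velocities separately, using vectors within about 15 degrees of each axis. Exclude the first millimetre around the electrode, the curved edges and any breakthrough. Some recordings may only yield one axis, but if the spread shrinks, you have your answer.

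From now on, pace the centre of the left ventricular free wall with a fine electrode, using 1 to 2 ms pulses at 1.5 to 2 times threshold. Keep 10 Hz and confirm 1:1 capture. Use 2 kHz if signal allows, or interpolate activation times, since the wave crosses the usable region in only a few frames.

Temperature is my second suspect. A bath at 38 °C can deliver perfusate several degrees cooler, depending on flow. Measure at the heart with a fine thermocouple and hold it at 37 ± 0.5 °C, with perfusion pressure around 70 to 80 mmHg.

Cannulation comes third. Six minutes is long if the heart is warm, and vigorous beating does not exclude injury. Heparinise, cannulate in ice-cold buffer, aim for under three minutes and allow 15 to 20 minutes to stabilise. If scatter persists, plot velocity against cannulation time and coronary flow, and check the pixel calibration whenever you change magnification.

Try four or five chow hearts this way before using any high-fat animals. With a standard deviation near 10% of the mean, about nine per group gives 80% power for your 15% difference. At 15%, you need about seventeen.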